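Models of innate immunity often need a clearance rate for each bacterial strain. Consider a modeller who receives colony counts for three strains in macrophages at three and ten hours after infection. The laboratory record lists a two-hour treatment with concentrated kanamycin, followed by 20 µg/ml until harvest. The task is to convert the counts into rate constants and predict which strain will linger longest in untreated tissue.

These counts should be remeasured before fitting. Macrophages ingest kanamycin, so even low doses can inflate clearance rates, especially for sensitive strains, and no established factor corrects this. After the two-hour kill, wash three times, take baseline counts, and continue in antibiotic-free medium. Plate supernatants at the start, middle and end to confirm that extracellular bacteria remain scarce relative to those in lysates. Then calculate net clearance per hour as ln(baseline count / final count) / 7. Otherwise, the model may project drug sensitivity onto tissue that contains no drug.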